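Optical density is supposed to track bacterial growth. I read that in brown wood hydrolysate, cells can lighten the liquid, probably by degrading its components, masking their own increase. Each culture needs its own supernatant subtracted at every timepoint.

Another method maps resilin, an elastic insect protein, by its blue glow. Neighbouring cuticle glows blue as well, tending to inflate the estimate in thick structures unless resilin is stained. In each, the surroundings contribute to the target's reading.

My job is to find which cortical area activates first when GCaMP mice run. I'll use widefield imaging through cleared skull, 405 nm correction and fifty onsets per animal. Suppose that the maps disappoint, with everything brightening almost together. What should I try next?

Before buying a faster camera, I should ask what else affects my channel. Blood is my coloured broth, and like cuticle it could enlarge the apparent territory, burying a local leader under widespread brightening. Through cleared skull, running can produce a fast rise, perhaps from narrowing vessels, and a slow fall with no calcium indicator. The violet reference may not cancel it.

I can't spin out the blood, so my blank must be another animal. I'll image GFP-only mice, matched for expression, surgery and speed, through the identical pipeline. I'll also try glass windows in both groups, which largely remove the fast artifact but spare the slow one. Then I'll rank only regions whose responses clearly exceed GFP's.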